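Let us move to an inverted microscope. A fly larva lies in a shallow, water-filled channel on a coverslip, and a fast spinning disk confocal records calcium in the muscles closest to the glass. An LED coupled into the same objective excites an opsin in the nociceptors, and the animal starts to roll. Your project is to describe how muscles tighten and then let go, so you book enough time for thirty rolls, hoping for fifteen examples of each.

Would you get fifteen of each? You should plan on something nearer five relaxing views. Larvae roll toward the side where they receive nociceptive input. Turning the microscope upside down has left the light and the detector on the same side of the animal, so roughly four times in five you should see muscles shortening into the C-bend. They relax on the far side, beyond your optical section. By choosing the trigger, you appear to have chosen what you can watch.

So use this arrangement for recruitment timing. For relaxation, put the opsin in the Goro command neurons, which can give you both views, perhaps because they bypass information about where the stimulus landed. Otherwise, book time for about ninety rolls to get your fifteen.

Either way, count contracting and relaxing views separately from clockwise and counterclockwise turns, and analyze each view by itself. The ratio is only a rough guide on a new instrument. Lighting from above should reverse it, unless your imaging laser dominates activation, but that prediction still needs testing.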